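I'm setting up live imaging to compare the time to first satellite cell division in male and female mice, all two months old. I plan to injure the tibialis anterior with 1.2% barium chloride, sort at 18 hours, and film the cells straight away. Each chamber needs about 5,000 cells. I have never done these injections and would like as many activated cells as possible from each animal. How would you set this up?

Most people would begin by flooding the muscle with 50 µL, reasoning that more damaged fibres must mean more activated stem cells. Unfortunately, the stem cells are vulnerable too. Most would be gone by your sort, and those left would divide late, shifting the very time you want to record. That dose looks harmless in longer experiments because proliferation catches up within about four days.

Use 10 µL in both sexes. With the mouse anaesthetised and analgesia given, insert a 30-gauge needle along the muscle, dispense from a microsyringe over roughly ten seconds while drawing back, and pause before removing it.

Expect about half the uninjured yield, with wide scatter. Budgeting a cautious 1,800 cells per muscle gives 5,000/1,800, which rounds up to three muscles per chamber.

Neither this volume nor this technique has been shown to be ideal, so rehearse with harvests at 18 and 48 hours and uninjured controls. If early Pax7 counts fall well below a third of normal, or sections reveal intact stretches, review your delivery. Present cells recovered per muscle beside the division times.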